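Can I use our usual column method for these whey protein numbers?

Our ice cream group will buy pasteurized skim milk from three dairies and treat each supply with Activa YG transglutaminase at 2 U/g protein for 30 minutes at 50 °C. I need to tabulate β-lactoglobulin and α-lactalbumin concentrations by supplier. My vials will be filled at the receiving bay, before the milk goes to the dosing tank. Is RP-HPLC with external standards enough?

Yes, it is. Your vials will contain ordinary pasteurized skim milk, for which RP-HPLC is an appropriate way to quantify whey proteins.

The trouble with transglutaminase concerns samples taken after treatment. In skim milk given Activa YG under conditions like yours, whey peaks can increase even as the monomer bands fade on SDS-PAGE. Anyone claiming that whey proteins survive that process needs a non-reducing gel with an enzyme-free control heated the same way. Milk collected at the receiving bay contains neither the preparation nor anything it produces, so whatever causes that disagreement cannot affect your table.

Prepare all three supplies by your normal procedure, and run standard curves for both proteins. Integrate the peaks, adding the β-lactoglobulin variants together if your column separates them. Convert the areas to concentrations and multiply by the dilution factor. You don't need an extra gel for this comparison. Head the table "Milk as received" and report the HPLC values.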